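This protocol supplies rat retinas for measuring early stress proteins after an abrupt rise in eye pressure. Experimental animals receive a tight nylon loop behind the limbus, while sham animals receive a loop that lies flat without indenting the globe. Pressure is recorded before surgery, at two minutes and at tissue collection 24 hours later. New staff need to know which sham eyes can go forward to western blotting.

Use the flat shams whose recorded pressures stay normal. A flat loop makes a poor control when worn for weeks, because it appears to tighten and can raise pressure after roughly three to five weeks. These eyes are collected after one day, well before that delayed rise would develop.

1. Place sham anchors exactly as in the experimental eyes, so that both groups have the same conjunctival injury and contact with nylon.
2. Check for indentation after securing the knot, since an accidentally tight loop raises pressure immediately.
3. Read pressure at two minutes. Shams should be near baseline and tight eyes around 45 mmHg, which confirms that the groups received different insults.
4. Repeat the reading before collection, under the same conditions as the baseline, to confirm that the sham pressure is still normal. Record any eye that fails.
5. Process accepted shams alongside the experimental samples, so that handling does not create a difference.

No extra slack or extended pilot is needed for this endpoint.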